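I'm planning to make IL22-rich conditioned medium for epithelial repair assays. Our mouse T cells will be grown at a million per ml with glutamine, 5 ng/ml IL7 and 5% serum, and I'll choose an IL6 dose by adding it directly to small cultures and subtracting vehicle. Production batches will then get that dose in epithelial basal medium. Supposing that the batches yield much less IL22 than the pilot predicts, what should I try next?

Before adjusting the flasks or buying fresh cytokine, consider that you would be choosing a dose in one mixture and using it in another. An ingredient common to all pilot wells can multiply a treatment's effect without raising the control. Its share is then credited to the treatment, and vanishes when the mixture changes.

The ingredient I'd suspect is IL7, which your pilot contains and your production step leaves behind. The pilot would overestimate what IL6 can deliver alone, and you might spend weeks blaming the scale-up.

In at least one mouse T cell line, ordinary maintenance IL7 makes little IL22 by itself but synergizes with a weak IL6 dose. Check whether yours do the same. Wash them thoroughly into the production medium, and cross 0, 1, 10 and 50 ng/ml IL6 with zero or 5 ng/ml IL7, including a positive control at both levels. Measure IL22 and count live cells at 24 hours, and at 48 if they stay healthy. If IL7 restores total yield but leaves yield per live cell unchanged, survival is the likely explanation. If it also enlarges the IL6 response per cell, it is probably a costimulus. Then either use an IL6 dose that works alone, or include IL7 in production and in your epithelial control medium.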